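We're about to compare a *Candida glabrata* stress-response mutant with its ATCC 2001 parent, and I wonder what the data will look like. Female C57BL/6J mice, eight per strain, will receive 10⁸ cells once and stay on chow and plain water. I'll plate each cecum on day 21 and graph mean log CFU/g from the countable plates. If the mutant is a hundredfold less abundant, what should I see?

Consider how much room there is beneath your control. Where established competitors keep a population small, it starts close to the floor of the assay. Further losses then turn into blanks, and averaging only the measurable samples conceals them.

Your mice keep their bacteria, and under those conditions the wild type can persist for three weeks at only about 10³ CFU/g of cecum. Plating 0.1 mL from 50 mg in 1 mL gives a floor of 200 CFU/g, just fivefold lower. A hundredfold defect would produce mostly empty plates. Your graph would omit those mice, and any remaining carrier would make the mutant look nearly normal.

The parent might disappear too. Three-week carriage has been established in one facility, whereas others can see clearance in 2–6 days, and no one has shown why.

Test the parent alone first, still without antibiotics, in several cages alongside separately housed saline controls. You want negative controls and a stool plateau, with most inoculated mice positive on day 21. If you get that, run both strains, plate undiluted homogenate on several plates, and count even single colonies. Keep every mouse in the results, state the detection limit, and show the fraction still positive beside log CFU/g. Expect a strong defect to appear mainly as fewer carriers.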